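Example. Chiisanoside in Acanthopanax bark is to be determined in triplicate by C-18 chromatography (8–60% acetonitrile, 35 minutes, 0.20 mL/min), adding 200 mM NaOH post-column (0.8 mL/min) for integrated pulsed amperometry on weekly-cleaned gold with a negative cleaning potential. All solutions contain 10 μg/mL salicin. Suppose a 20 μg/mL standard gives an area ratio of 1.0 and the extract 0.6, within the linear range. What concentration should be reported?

The calculation assumes that chiisanoside responds the same way, relative to salicin, in the standard and the extract. The main thing I would question is the acetonitrile, which can adsorb on gold and suppress carbohydrate oxidation, potentially changing sensitivity between runs. Here the post-column addition dilutes it fivefold, so the electrode sees about 1.6–12% acetonitrile in a steady 160 mM NaOH. The negative cleaning potential helps clear the surface on every pulse cycle, and weekly cleaning limits longer-term buildup. Any remaining change in overall sensitivity affects both peaks and largely cancels in their ratio.

Salicin will elute earlier than chiisanoside, in less acetonitrile, so the two may be suppressed to different degrees. However, each meets the same solvent composition in the standard run as in the extract run, and that difference is already included in the standard's ratio of 1.0. To bias the result by 10%, their relative response would have to shift by about 10% between those injections. That is unlikely with this cleaning regime and a standard run in the same sequence.

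Because both solutions contain 10 μg/mL salicin and the response is in the linear range, the calculation is 20 μg/mL × 0.6/1.0, taking the intercept as negligible. I would report 12 μg/mL chiisanoside in the injected extract solution, as the mean of your triplicates with their standard deviation. No correction is needed for electrode drift or for the post-column dilution, which standard and sample share. To express it as mg/g of bark, multiply 0.012 mg/mL by the extract volume in mL and any dilution factor, then divide by the bark mass in grams.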